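When a blocker disturbs two processes that feed one outcome, its named target receives the credit for both. Microbiologists add catalase to honey to destroy peroxide, and attribute the lost antibacterial activity to it. Yet catalase can also weaken methylglyoxal, another antibacterial ingredient, possibly by binding it, so peroxide's share comes out too large.

Immunologists face the same accounting problem when they kill abdominal macrophages with clodronate liposomes. Even small doses enter the circulation and eliminate most liver macrophages, so an outcome ascribed to one population may reflect the loss of both.

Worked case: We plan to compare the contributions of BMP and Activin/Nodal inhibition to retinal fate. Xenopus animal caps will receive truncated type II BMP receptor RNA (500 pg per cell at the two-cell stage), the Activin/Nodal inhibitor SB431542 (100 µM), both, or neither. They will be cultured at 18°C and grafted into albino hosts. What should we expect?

The design assigns one pathway to each reagent, so any overlap will shift credit between them. The receptor corresponds to catalase, BMP to peroxide, and Activin/Nodal to methylglyoxal. At this dose, the receptor can leave about half of BMP signaling while removing most Smad2 activity, the output of Activin/Nodal. Dual blockade promotes retina, so the receptor alone may perform well and SB431542 add little. Activin/Nodal would then be wrongly dismissed.

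Because laboratories obtain mixed results, test this before grafting. Run a twofold series from 500 down to about 30 pg, with a zero control. Blot stage 15 caps from three clutches for phospho-Smad1/5/8 and phospho-Smad2, dividing each loading-normalized signal by its control. Smad2 suppression sets the ceiling, however incomplete BMP blockade remains. No selective dose has been demonstrated, so be ready to change reagents. Outside frog caps, repeat the comparison with and without SB431542 before using it to make retina, because sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.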